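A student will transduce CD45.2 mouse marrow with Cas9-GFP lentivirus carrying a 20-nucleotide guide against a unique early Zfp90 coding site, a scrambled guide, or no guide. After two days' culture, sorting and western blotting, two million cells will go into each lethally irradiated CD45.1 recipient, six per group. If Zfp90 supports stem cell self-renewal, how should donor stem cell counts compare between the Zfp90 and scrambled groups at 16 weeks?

By 16 weeks, short-lived progenitors have largely been exhausted, so the donor stem cell pool reflects cells that engrafted and maintained themselves. CD45.2 staining separates these from surviving host cells, while sorting and western blotting check transduction and protein loss in the bulk graft.

Cas9 could disrupt another gene and produce a deficit wrongly assigned to Zfp90. That would require a similar sequence beside a suitable PAM, efficient cutting in a large share of stem cells, and a locus that matters to their maintenance. For a guide against a unique site, this combination is unlikely, and rare damaging edits would be diluted in a graft founded by many cells. A second guide or rescue would strengthen attribution without changing the prediction.

Incomplete editing is more likely, since unedited cells and those with functional in-frame changes can outgrow true knockouts. They would need to repopulate nearly the whole compartment to erase the difference. If the blot shows substantial protein loss, a smaller deficit is more plausible than none.

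If Zfp90 supports self-renewal, the Zfp90 group should therefore have fewer donor long-term stem cells than the scrambled group at 16 weeks, with scrambled and no-guide groups similar. The appropriate measure is the absolute number of CD45.2-positive, lineage-negative, Sca-1-positive, c-Kit-positive, CD150-positive, CD48-negative cells per femur. Secondary transplantation would help attribute that deficit specifically to self-renewal.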